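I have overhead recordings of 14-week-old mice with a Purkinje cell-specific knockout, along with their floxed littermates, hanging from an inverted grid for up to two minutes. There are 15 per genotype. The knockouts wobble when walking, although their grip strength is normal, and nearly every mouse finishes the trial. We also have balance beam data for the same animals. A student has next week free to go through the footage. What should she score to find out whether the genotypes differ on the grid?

Ask her to count hindlimb releases as a provisional sign of good function, and brief pauses as a sign of poor function. Hide the genotypes first.

A release means that the hindpaws come away while the forepaws keep hold. Expect perhaps a few per trial from a control and hardly any from a knockout, because strong but ataxic mice generally stay anchored. Calling these events grip failures could reverse your conclusion. Obvious misses, grip losses ending directly in a fall, and forelimb releases each get their own column, with no direction assigned to the last.

For pauses, record both episodes and total seconds without movement. Start with a 1 s minimum and lock it after a coded pilot, since requiring 3 s could discard much of the signal. If hang times differ, express the scores per minute on the grid. Report latency and completions, although finishing does not demonstrate normal coordination.

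This interpretation has had little validation, so use your beam data. Calculate Spearman correlations for each genotype separately. Releases should accompany fewer missteps, and immobility should accompany slower crossings. If releases track worse beam performance, they may be failures after all.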